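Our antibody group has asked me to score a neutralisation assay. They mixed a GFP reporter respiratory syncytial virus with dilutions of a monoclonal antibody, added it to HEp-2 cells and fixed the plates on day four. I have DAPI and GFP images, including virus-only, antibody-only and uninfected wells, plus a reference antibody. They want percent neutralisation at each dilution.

I should detect syncytia from the DAPI channel alone and report them alongside GFP area and cell number. This virus fuses cells and eventually kills them, and a dying syncytium may lose GFP while staying attached. A green-only score would treat its nuclei as uninfected. That would probably affect the virus-only wells most and make the antibody look weak.

My plan is as follows.

1. I will request a pilot time course with GFP, brightfield and Annexin V, so future plates are fixed at or just before peak fluorescence. The evidence for GFP loss comes from mouse hepatitis virus in L929 cells, and I cannot borrow its timing.
2. I will segment nuclei, checking that the size filter keeps large clumps.
3. I will measure GFP area above a threshold set on uninfected wells.
4. I will merge close nuclei with CellProfiler's SplitOrMergeObjects and filter by cluster size. This deserves the most care. The settings must recover hand-marked syncytia, dark ones included, while finding almost none in equally dense uninfected wells.
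5. I will tabulate nuclei, GFP area, syncytium count and cluster area per imaged area, since counts alone can fall when syncytia join.
6. I will score the fraction of nuclei inside either mask, counting each once. If they cannot be separated, I will use DAPI-positive area throughout.
7. For each infection measure, I will calculate 100 × (virus-only − treated) / (virus-only − uninfected) from same-plate control means.

Before trusting the combined score, I will overlay the masks and measure the share of dark syncytia in each condition. If they are rare, clustering adds little. The reference antibody should lower GFP and syncytia while preserving cells, and antibody-only wells should show no clumping. I cannot recover detached cells, so I will flag sparse wells.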